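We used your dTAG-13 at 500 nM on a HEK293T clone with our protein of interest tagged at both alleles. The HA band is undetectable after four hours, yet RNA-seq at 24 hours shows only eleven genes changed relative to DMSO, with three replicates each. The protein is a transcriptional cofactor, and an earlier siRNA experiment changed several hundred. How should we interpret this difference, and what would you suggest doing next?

My best bet is that much of the siRNA signature reflects off-target effects or secondary changes over days of knockdown. Your eleven genes may be real targets, but first exclude incomplete depletion.

1. Blot parental cells and the clone, with and without dTAG-13, using an antibody against the protein itself. HEK293T is roughly triploid, and HA would miss an untagged copy or isoform. Include chromatin fractions and the 24-hour point.
2. Compare untreated clone and parental expression. If the siRNA signature is already present, the tag impairs function, so try the other terminus.
3. Transfect the siRNA into degrader-treated cells. Changes that still appear are probably off-target.

If depletion holds up, use a second clone for SLAM-seq at two to six hours for direct targets and RNA-seq at 72 hours for slower effects.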